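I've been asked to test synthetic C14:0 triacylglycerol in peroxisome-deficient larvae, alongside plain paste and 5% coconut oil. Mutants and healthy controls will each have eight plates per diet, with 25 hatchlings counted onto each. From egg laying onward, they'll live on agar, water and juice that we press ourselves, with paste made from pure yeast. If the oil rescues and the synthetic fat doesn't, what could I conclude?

Unequal crowding could distort survival, but counting the hatchlings takes care of it. A mixture succeeding where its ingredient fails also makes me wonder about the background diet, since a stress common to all groups can erase just one treatment's benefit. Nipagin can do this to synthetic fats in these mutants, possibly by burdening their damaged mitochondria, while leaving coconut oil effective.

For that to happen, though, the larvae have to encounter it. Going through the ingredients, I find no preservative in the agar, juice or paste, even at egg laying. There is nothing to omit, and so no second medium to prepare.

I'll run the design as written and compare each supplement with plain paste, treating plates as replicates. A clear failure would mean that this preparation isn't sufficient at this dose, and I'd move straight on to purity, dose, uptake and combinations.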